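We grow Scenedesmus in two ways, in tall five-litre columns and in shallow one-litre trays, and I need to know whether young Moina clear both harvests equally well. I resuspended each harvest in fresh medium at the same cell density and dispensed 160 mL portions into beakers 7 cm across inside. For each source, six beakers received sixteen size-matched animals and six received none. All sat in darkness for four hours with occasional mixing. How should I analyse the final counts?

The natural first move is to calculate control-corrected clearance and compare the two groups, and that is right here.

Tall and shallow containers would be a concern if the animals had fed in them. A greater water depth relative to diameter slows cladoceran swimming and depresses clearance, even with ample oxygen. Your columns and trays only grew the food. Every Moina grazed in 160 mL in a 7 cm beaker, so the shape of the water cannot explain a difference between groups.

1. Average the final counts of the ungrazed beakers separately for each harvest, since the two may grow differently during the assay.
2. Divide the appropriate average by each grazed beaker's final count and take the natural logarithm.
3. Multiply by 160 mL, then divide by sixteen animals and by four hours to obtain millilitres per animal per hour.
4. Plot the six values per source and compare them with Welch's t-test, reporting the difference and its confidence interval.

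You can read the result as a comparison of how readily these two harvests are cleared.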